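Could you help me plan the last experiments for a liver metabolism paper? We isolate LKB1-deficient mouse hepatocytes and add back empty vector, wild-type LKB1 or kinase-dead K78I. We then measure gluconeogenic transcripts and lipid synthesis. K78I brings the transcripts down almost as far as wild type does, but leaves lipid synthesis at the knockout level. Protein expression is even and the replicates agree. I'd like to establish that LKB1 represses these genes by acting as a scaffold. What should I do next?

Split results like yours can arise when a weakened enzyme feeds two responses, one of which saturates at low activity. Despite its label, K78I reportedly has about 10% of normal activity. In tumors it can bring back nearly normal transcription and sensitivity to PD-1 blockade without slowing growth. Your transcripts may be similarly easy to rescue, and neither even expression nor the failed lipid rescue excludes that.

1. Add D194A, which lacks the magnesium-binding aspartate and is inactive. This matters most. In the tumor setting, it leaves transcription looking like the knockout. Run it alongside your three conditions at matched protein levels.

2. Blot for phospho-SIK and phospho-AMPK, comparing each allele with empty vector. Include wild-type lysate diluted into knockout lysate to 20%, 10%, 5% and 2%. A blank mutant lane tells you little unless you can see below 10%. The residual activity estimate is approximate and could differ in hepatocytes.

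3. Calculate (mutant − empty vector)/(wild type − empty vector) separately for lipid synthesis and for the log expression of each gene that wild type clearly represses. Don't read this as enzyme activity, because a saturated response can score near one with very little kinase.

4. Interpret the mutants as a pair. Repression by K78I alone suggests that low activity is enough. Repression by both supports kinase independence. If neither corrects lipid synthesis, that function probably needs more activity.

5. Wherever a mutant fails, confirm normal localization and binding to STRAD and MO25, since a damaged protein could lose scaffolding too. Repression by a constitutively active SIK in knockout cells would further support catalysis.

If you must submit now, describe K78I as hypomorphic and list what it restored. Say that the pattern is consistent with different activity thresholds, which you have not titrated, and that excluding scaffolding requires an inactive allele.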